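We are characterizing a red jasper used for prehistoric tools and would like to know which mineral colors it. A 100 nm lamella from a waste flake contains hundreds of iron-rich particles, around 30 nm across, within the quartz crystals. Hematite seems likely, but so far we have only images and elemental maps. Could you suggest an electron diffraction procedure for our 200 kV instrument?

I would try using the beam to turn the surrounding quartz glassy. Otherwise it will overwhelm such small particles, and electrons diffracted by both crystals will create extra spots that subtracting a quartz pattern cannot remove.

Quartz amorphizes before greenalite and siderite in chert foils, but that is a practical observation without established doses. Your pigment needs its own test on an expendable particle.

Calibrate on untouched quartz at 4.26 and 3.34 Å, and photograph the textures, since the change is permanent. Take a reference pattern. Expose everything within the selected area at normal imaging brightness, checking diffraction periodically and tightening the beam slowly if nothing happens. Stay short of full focus. Once the quartz spots have become a broad halo around 4 Å, blank the beam and log flux multiplied by time.

Record again at the same tilt and index the spots that stayed put. Hematite gives 3.68, 2.70 and 2.52 Å, while a newly appearing 2.97 Å reflection suggests conversion to magnetite. Repeat on several particles. Should the pigment fade as fast as its host, switch to low-dose nanobeam diffraction on particles that reach both foil surfaces.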